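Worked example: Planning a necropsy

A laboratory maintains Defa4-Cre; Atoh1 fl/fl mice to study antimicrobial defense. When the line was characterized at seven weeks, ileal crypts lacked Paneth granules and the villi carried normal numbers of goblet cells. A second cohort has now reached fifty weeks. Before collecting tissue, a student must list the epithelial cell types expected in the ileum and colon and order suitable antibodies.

A constitutive Cre model must be validated at the age of use. Carrying the seven-week description forward would overlook entire lineages, because this cross can lose its cell type specificity while remaining confined to the small intestine.

Base the late prediction on which cells require Atoh1. At fifty weeks, expect an ileum composed mainly of enterocytes, with Paneth, goblet, and enteroendocrine cells scarce or absent. Tuft cells need separate assessment, since their ileal development can bypass Atoh1. Expect colonocytes, goblet, enteroendocrine, and tuft cells in the colon, which ordinarily lacks Paneth cells.

The student should order antibodies to MUC2, chromogranin A, DCLK1, and lysozyme. Each mouse's colon serves as a positive control for the first three. Counts per crypt-villus unit, compared with matched controls at both ages, then determine which cells the model actually lacks.

This prediction has a narrow evidential base in TNF-overexpressing mice. Timing requires local confirmation, and the pattern should not be presumed for other drivers, other genes, or brief inducible deletions.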